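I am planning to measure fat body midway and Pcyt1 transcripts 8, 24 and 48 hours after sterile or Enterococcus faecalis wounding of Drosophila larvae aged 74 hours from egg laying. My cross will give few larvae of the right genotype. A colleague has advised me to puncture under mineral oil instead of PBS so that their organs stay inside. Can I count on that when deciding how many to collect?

No, you cannot budget on it yet. Gut and fat body can burst out of larvae this age in PBS, and wounding under oil does yield usable samples 6–48 hours later. Oil may prevent the bursting, but it is not established how much it helps or whether it matters more than technique.

Get your own yield from spare larvae first. Puncture about 30 in each medium yourself, alternating PBS and oil, with the same needle, site and time on ice. Record extrusions and the number alive with clots the following day. Use this procedure for oil.

1. Pipette 50 µL of mineral oil onto eight stacked sheets of parafilm.
2. Dip larvae for infection briefly in E. faecalis at OD600 10 in PBS, then transfer them to the oil. Sterile injury and unwounded larvae go directly into clean oil.
3. Pierce the side of abdominal segment 7 or 8 with a tungsten carbide needle that has a 1 µm tip.
4. Leave all groups, wounded or not, in oil on ice for ten minutes before moving them to fresh food.
5. Remove any with protruding tissue, and sample wounded larvae only if the puncture has a melanized clot.

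Your budget must cover unwounded and sterile injury groups at all three times. For about the first day, a sterile wound lowers midway and raises Pcyt1 much as infection does, so those shifts alone cannot demonstrate infection. If you confirm infection by whole-larva 16S rRNA, allow for coated, unwounded animals too, since surface and swallowed bacteria contribute.

Let the spare larvae settle the choice. If both media give poor yields, improve needle depth and handling before spending your cross. If both give good yields, keep PBS. If oil gives clearly more intact survivors, adopt it and size your collection from the usable fraction you obtained.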